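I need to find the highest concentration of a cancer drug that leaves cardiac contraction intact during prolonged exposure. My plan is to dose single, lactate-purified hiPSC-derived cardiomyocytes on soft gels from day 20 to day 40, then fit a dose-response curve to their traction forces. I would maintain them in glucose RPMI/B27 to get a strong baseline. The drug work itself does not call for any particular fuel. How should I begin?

Begin with controls that last. A strong baseline after reintroducing glucose can give way to earlier force loss and dropout than you would see with continued glucose-free lactate. Your concentration limit could then rest on a few failing control cells.

Because labs disagree on this effect, run undosed cells from one batch in both media through day 40, about 100 apiece. Judge them by sustained force and by how many you can still measure. If lactate wins on both counts in that batch and a repeat, run the entire dose series in lactate. If glucose matches or beats it, dose in glucose.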